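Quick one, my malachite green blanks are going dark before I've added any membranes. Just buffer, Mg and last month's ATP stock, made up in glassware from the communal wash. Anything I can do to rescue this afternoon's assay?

Yes, this is usually fixable within an hour. The likeliest cause is phosphate from detergent on the glassware, followed by hydrolysed ATP.

1. Add reagent separately to ultrapure water, buffer, Mg and ATP at their assay concentrations, in new plastic. Whichever turns green promptly needs replacing. If the water does, try another source, then fresh reagent.
2. Meanwhile, remake the buffer and Mg in disposable plastic. Check pH on a separate aliquot, since electrodes carry over phosphate from calibration buffer.
3. If ATP is responsible, make it fresh from powder, neutralize it and keep it on ice, or borrow an unused frozen aliquot. Just 1% hydrolysis of 3 mM ATP gives 30 µM phosphate, enough for a strong colour.
4. If the blank starts pale and darkens steadily, the acidic reagent is hydrolysing ATP. Add sodium citrate to about 3% final, a minute after the reagent, and read everything at the same interval.

Run a blank and phosphate standards before committing your membranes. A modest, steady blank can be subtracted, provided samples remain in the linear range. If you are stuck with the old ATP, dropping to 0.5 to 1 mM will lower the background enough to attempt comparisons within today's run, though rates may be below your usual values.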